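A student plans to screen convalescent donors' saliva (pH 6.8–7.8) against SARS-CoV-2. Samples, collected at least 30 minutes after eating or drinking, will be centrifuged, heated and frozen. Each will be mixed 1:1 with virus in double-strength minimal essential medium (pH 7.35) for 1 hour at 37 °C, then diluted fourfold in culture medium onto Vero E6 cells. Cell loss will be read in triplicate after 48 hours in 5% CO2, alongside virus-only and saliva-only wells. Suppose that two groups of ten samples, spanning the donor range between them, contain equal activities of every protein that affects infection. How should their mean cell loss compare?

With the relevant proteins matched, I need something else in saliva to differ enough to change infection. Alkalinity is the obvious candidate, since pH can affect both virion stability and entry, and the donors span a whole unit. What matters after mixing, though, is how much buffer each side brings. Resting saliva contains roughly 2 to 15 mM bicarbonate and a few millimolar phosphate, while double-strength medium of the usual formulation has about 50 mM bicarbonate. The 1:1 mixture therefore gets about 25 mM from the medium and 1 to 8 mM from saliva. I would expect the donor spread to shrink to roughly 0.1 to 0.3 pH units around a mildly alkaline value.

Could that matter in an hour? Heating the saliva and handling the mixtures in air can drive off CO2 and raise pH, but the drift after mixing is largely shared. SARS-CoV-2 is fairly stable near neutrality over that time, so a few tenths of a unit should cause little differential inactivation. On the cells, saliva is only one eighth of the volume. Even a 13 mM difference between donors becomes about 1.6 mM against roughly 25 mM, which under 5% CO2 amounts to around 0.03 pH units. That is far too little to alter entry or 48 hours of replication appreciably.

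I also wonder about saliva's low and variable salt content. However, the double-strength medium brings the first mixture close to isotonic, and the further dilution leaves donor differences of only a few per cent in osmolality. The saliva-only wells would reveal any direct damage to the cells.

I therefore expect the two groups to show essentially the same mean cell loss, within assay scatter, even if one contains the more alkaline samples. Both may fall below the virus-only wells if their shared proteins are protective, and I see no need to adjust the samples' pH.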